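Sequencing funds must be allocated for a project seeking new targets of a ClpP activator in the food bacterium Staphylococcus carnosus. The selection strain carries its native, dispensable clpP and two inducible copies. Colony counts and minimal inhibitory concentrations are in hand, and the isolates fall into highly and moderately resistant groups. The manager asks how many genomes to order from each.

An immediate order could spend everything rediscovering clpP. One assembly-defective copy can trap normal subunits in inactive oligomers, leaving resistance as common as in the parent. Compare ClpP levels in parent and selection strain, with and without inducer and drug, because a drug-induced native gene can overwhelm the others. Tentatively attribute high resistance to the copy most expressed during exposure and moderate resistance to weaker copies. That assignment has limited support, so sequence every copy and promoter separately in both groups. Order genomes only for isolates with all copies intact, expecting few or none.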